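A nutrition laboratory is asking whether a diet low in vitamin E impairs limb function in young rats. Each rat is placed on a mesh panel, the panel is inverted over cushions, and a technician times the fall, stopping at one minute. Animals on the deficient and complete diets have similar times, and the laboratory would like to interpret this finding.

The natural first move is to calculate how small a difference the experiment could detect. That calculation concerns seconds, however, and seconds reflect strength only when animals do comparable work.

Consider where the load goes. A climbing rat repeatedly releases a foot and supports itself with the remaining grips. A stationary rat can hang its weight on hooked hind feet, perhaps helped by its tail. If weakness encourages the second posture, substantial impairment can leave time unchanged at any sample size.

So film the mesh test and compare time moving, hooking and tail wrapping. Next, offer just one support: a rod too narrow to walk on, fixed between posts over padding. Progress now requires raising the hindquarters. In three 60-second trials, analyzed separately, record latency, hind paw lifts and travel, treating arrival at a post as success.

This reasoning rests on qualitative observations in one mouse line. The mouse rod is 3 mm across, so pilot a diameter for rats and confirm that most controls manage it after practice. Poor coordination can also cause failure.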